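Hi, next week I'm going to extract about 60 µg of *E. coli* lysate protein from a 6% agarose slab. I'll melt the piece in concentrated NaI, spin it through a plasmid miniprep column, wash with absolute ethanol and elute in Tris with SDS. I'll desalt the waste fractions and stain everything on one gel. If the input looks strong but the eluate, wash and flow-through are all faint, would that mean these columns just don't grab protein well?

No. Poor capture would put protein in your flow-through. Yours would probably be on the membrane, failing to elute.

Before trying stronger binding conditions, put 1% β-mercaptoethanol or DTT into the dissolving buffer, with NaI at 5 M and NaCl at 1 M final, and then melt the piece. Expect substantially more protein back, though the smallest bands will only partly recover. Keep your absolute ethanol wash and SDS elution. Adding the thiol later would need a side-by-side comparison before you could trust it, so have it in the tube before you heat.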